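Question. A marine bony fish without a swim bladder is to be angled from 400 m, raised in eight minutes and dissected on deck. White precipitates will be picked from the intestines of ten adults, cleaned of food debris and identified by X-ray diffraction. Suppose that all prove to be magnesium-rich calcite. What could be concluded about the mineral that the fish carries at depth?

Model answer. The obvious fear is that expanding gas will displace the gut, but this fish has no swim bladder to expand.

There remains the rapid passage through seawater, since retrieval can mix a specimen with its surroundings before it is sampled. Hauling probably pushes seawater into the intestine, raising anterior sodium and chloride and diluting dissolved magnesium, which mimics absorption. Resting values for those ions therefore need fish recovered at habitat temperature.

To mislead, however, the mixing must change the property measured. Here that is the identity of a solid already formed. Diluting the surrounding fluid changes its concentrations at once, whereas the mineral composition of intestinal carbonates appears much the same in freshly landed and recovered fish.

It is reasonable to conclude that these fish carry magnesium-rich calcite at depth. Collect the precipitates on deck and identify them as planned, with no holding period.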